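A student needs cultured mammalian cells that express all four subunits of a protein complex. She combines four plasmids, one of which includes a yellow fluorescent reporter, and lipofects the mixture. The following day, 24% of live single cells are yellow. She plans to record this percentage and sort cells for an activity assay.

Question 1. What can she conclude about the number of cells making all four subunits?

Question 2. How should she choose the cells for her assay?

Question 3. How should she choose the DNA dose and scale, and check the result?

Answer 1. The usual approach is to call every yellow cell fully transfected, which wrongly assumes that plasmids delivered together are expressed together. Despite thousands of copies per cell, only about half of expressing cells may show all of three plasmids, and about a third all of four.

She can make a derived estimate by multiplying 24% by c / [c + q(1−c)]. Here c is the complete share of expressing cells, and q is the share of partial cells showing yellow. For four similarly behaving plasmids, q lies between 1/4 and 3/4. Taking c as one third gives about 10% to 16% of the culture. The evidence for that c is limited to one cell line and reagent, and more efficient transfection may raise it, so she should measure her own as follows.

Answer 2. She should put a different reporter on each plasmid and require all four, since no calculation can pick out which yellow cells are complete. The reporters should be bright, because dim ones make complete cells appear partial, and should avoid any fluorescence from her product. If channels are scarce, she can combine genes onto fewer plasmids.

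Single-plasmid transfections provide compensation or unmixing. Four further transfections, each lacking one plasmid, set the threshold for the omitted color. She then collects live singlets above all four thresholds and reports any-positive and all-positive fractions separately. Their ratio, all-positive over any-positive, is c.

Answer 3. She should try both a fixed total amount of DNA and a full dose of each plasmid, comparing all-positive yield, geometric mean intensity and toxicity. More DNA is likely to cost viability without improving co-expression. The required cell number divided by the all-positive fraction gives her minimum input. Afterward, she should reanalyze sorted cells for purity and compare activity in complete, partial and negative populations. Whole-cell plasmid qPCR cannot confirm co-expression, because silent cells also carry DNA.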